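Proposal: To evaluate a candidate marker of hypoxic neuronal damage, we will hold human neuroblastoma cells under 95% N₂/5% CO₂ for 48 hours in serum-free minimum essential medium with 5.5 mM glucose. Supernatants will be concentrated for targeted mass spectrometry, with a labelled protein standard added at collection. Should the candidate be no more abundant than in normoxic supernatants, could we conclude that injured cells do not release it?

Review: Loss during concentration is the obvious objection, and the labelled standard answers it. The deeper difficulty is that a condition chosen to suit the measurement also affects the cells' need for what is being withheld. Deprivation injures only if needs go unmet, so a treatment that shrinks those needs can cancel the event under study.

Omitting serum makes for cleaner spectra, but it also removes a stimulus to protein synthesis, one of the cell's main uses of ATP. With glucose available, the cultures may never be injured. A negative result would then describe intact cells, and a good marker might be abandoned.

Neuroblastoma cells can lose most of their sensitivity to hypoxia when serum is withdrawn, with lower ATP use the likely explanation. This is established for just one line, and the picture across laboratories is inconsistent, so test yours before collecting samples. Measure lactate dehydrogenase release at 24, 48 and 72 hours, with and without 10% fetal calf serum, against normoxic controls and cell-free blanks. Measure ATP per unit protein at about 12 hours as well.

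If injury requires serum, keep the full 10% in the deoxygenated medium and adapt the detection, for instance with an immunoassay validated in that medium. Interpret an absent marker only in cultures whose damage you have independently confirmed.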